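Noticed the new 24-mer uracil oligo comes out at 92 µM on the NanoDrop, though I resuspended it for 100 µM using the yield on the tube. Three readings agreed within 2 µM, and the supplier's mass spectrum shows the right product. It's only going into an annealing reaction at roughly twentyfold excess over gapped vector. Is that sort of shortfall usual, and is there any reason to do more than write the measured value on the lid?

Yes, that's usual, and writing 92 µM on the lid is all you need to do. Differences of around 10% from the stated yield are routine. The supplier's figure is itself an absorbance estimate, and small differences in instruments, extinction coefficients, resuspension volume and recovery from the tube easily account for yours. Your readings agree, and the mass spectrum confirms that you have the right product.

It makes no practical difference to the annealing either. If you pipette as though the stock were 100 µM, your twentyfold excess becomes about eighteenfold, which is still ample to fill the gap. If you'd like the notebook numbers to match, add about 9% more volume.

Go ahead with the annealing as planned. While the tube is out, it's handy to freeze a few aliquots at -20 °C so that later preps all start from the same clean stock.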